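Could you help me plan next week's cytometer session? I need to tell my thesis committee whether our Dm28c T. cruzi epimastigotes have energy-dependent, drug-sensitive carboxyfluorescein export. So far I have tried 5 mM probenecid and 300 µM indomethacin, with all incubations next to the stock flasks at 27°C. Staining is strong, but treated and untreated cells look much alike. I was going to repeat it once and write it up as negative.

Hold off on that conclusion, and make 37°C your main condition. At growth temperature, uninhibited cells probably keep too much dye for inhibition to show, and warming can enlarge the responding fraction severalfold. Evidence across strains is thin, so run an identical 27°C arm, which also describes transport at insect temperature.

Your doses are low as well. Titrate around 7.5 mM probenecid and 600 µM indomethacin in RPMI, and add a 200 µM MK-571 tube. For energy dependence, pretreat for an hour with 40 mM azide, keeping those cells and their controls in glucose-free PBS throughout.

Give one million cells 5 µM carboxyfluorescein diacetate for 30 minutes at the assigned temperature, with inhibitor or vehicle, and chill a sample to check loading. Pellet at 1,000 × g for 10 minutes. Allow 30 minutes in prewarmed dye-free medium with the same transport inhibitor, then transfer to cold PBS.

Within each arm, gate at the matched control's 95th percentile and subtract its positives. Confirm that every treatment leaves cells viable at 37°C.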